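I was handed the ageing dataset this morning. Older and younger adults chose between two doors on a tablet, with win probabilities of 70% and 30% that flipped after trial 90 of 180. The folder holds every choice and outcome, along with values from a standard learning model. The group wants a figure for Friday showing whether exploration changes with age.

Most people would plot lower-value choices, perhaps keeping only late trials. But after the flip, the lower-valued door will mostly be the one each person used to prefer. Habit can keep drawing them there for dozens of trials after their values have crossed, so I could mistake an age difference in habit for one in exploration. Separate learning rates for wins and losses would not remove that.

I need three panels, then, all using pre-choice values and showing denominators. One gives the lower-value rate on the pre-flip plateau, my cleanest measure. The others give the post-flip rates for the former favourite and the alternative, each when valued lower. The last will be thin. An age gap only for the former favourite would suggest habit or slow relearning.

I will also add a running average of past choices to the model, fitting its weight and decay. None of this is a proven fix, so I will simulate pure habit and pure randomness differences on our schedule. If I cannot separate them, my axis will read "lower-value choice rate" and the caption will give both accounts.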